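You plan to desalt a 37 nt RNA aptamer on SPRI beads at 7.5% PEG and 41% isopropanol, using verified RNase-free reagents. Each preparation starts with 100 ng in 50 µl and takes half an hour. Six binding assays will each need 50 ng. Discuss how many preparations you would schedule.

Model answer: Degradation is the customary concern with RNA, but the verified reagents address it. The schedule depends more on a step in which only adhering material is carried forward. Adhesion varies with the nature of the target, so much can be left behind even when the technique is faultless. Migration assays suffer in this way when loosely attached cells drop from the membrane before counting.

Here shortness is the likely handicap. For single-stranded DNA, these conditions return about 80% at 58 nt, but roughly 10% at 37 nt. If the RNA behaves similarly, four preparations expected to cover the required 300 ng would not supply even one assay.

I would change the binding step before fixing the schedule. DNA of this length reaches half recovery near 48% isopropanol and about 80% at 51%. The latter takes 163 µl of beads (20% PEG, 2.5 M NaCl) and 222 µl of isopropanol per sample. Since RNA needs its own calibration, I would measure input and eluate by fluorometry at 48%, 51% and 54%, then divide 300 ng by the best yield. At 80 ng each, I would book four preparations and a spare.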